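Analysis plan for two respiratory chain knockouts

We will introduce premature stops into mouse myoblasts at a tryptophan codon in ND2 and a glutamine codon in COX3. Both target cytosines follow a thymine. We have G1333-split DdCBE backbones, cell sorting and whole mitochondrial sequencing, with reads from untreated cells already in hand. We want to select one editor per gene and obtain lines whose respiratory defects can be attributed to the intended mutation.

The editing measured at each site reflects both TALE binding and the orientation of the deaminase halves, which influences which strand is edited. Using one arrangement for both genes could therefore make a good site appear unusable. We will set orientation first.

1. We will locate each cytosine. Both genes have their coding sequence on the light strand. The tryptophan edit is on the noncoding, heavy strand, and the glutamine edit is on the light strand.

2. We will design two TALEs per side, giving spacers of 14–20 base pairs with a central target and few other editable cytosines.

3. G1333-C will go on the TALE recognizing the strand opposite the cytosine. That is the light-strand TALE for ND2 and the heavy-strand TALE for COX3. Each partner will receive G1333-N. Monomers will comprise, from the N terminus, a mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor.

4. We will test each orientation against its reciprocal by sequencing sorted cells after a week. The rule's support is limited to one mouse cell line and is thinnest for light-strand targets.

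5. In the better orientation, we will compare all four TALE pairings across the mitochondrial genome, penalizing off-target sites above 5% heteroplasmy.

6. We will divide the mean cytosine-to-thymine frequency at non-target positions by the untreated value. The most active pair may be among the least precise.

7. If the ratio is high, we will lower expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, T2A linkage of the monomers, or both, aiming for a ratio near one. Cloning both halves in one plasmid may require bacterial expression of the inhibitor DddIA.

8. We will remeasure on-target editing, which may fall, and then repeat treatment. A good pair edits roughly half the genomes initially, so we will budget about four rounds to approach homoplasmy.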